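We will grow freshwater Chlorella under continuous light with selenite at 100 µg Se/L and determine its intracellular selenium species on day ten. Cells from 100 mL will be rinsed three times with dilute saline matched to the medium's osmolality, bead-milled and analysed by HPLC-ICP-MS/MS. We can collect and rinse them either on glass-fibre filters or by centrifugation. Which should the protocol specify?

Osmotic bursting is the obvious concern, but the rinse already matches the medium.

More troubling is that anything surviving collection will be called intracellular. A method that pools a structure with whatever rests on it exaggerates entry. In cultured epithelia, stray cells lying on the sheet can take up a reporter, and flow cytometry scores them as delivery into the sheet itself.

Our equivalent would be selenite on the cell walls or in retained medium. Milling would add it to the internal pool, making Chlorella seem to store more selenite and convert a smaller share than it does.

In marine phytoplankton, plain saline leaves such selenite behind, while phosphate removes more with little loss of organic selenium. Filters can leave several times more than centrifugation, even with phosphate, though that evidence is thin. For a freshwater alga, these are suspicions to test:

1. Specify centrifugation at 4 °C.
2. Prepare a cold wash with 25 mM sodium phosphate, pH 7.5, omitting the marine recipe's salt. Check its osmolality, since the phosphate alone may exceed the medium's and need reducing.
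3. Split one culture and compare one, two and three washes, with and without phosphate.
4. Judge from the cell extracts. Adopt the treatment in which selenite per cell reaches a low plateau and organic peaks stay steady. If both fall, adjust osmolality or spin force.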